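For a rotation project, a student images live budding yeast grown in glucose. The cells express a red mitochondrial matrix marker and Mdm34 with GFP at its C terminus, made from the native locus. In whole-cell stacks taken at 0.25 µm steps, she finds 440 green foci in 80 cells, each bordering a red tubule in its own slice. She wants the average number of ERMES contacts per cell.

1. Most people would first divide foci by cells. What does that give?

It gives 440/80 = 5.5 foci per cell.

2. When would counting every focus mislead, and does that apply here?

It misleads with C-terminally tagged Mmm1, an ER protein that forms foci away from mitochondria and partner subunits in about a quarter of cells. Her tag is on Mdm34, and her foci border mitochondria, so it does not apply.

3. What should she report?

She should keep all the foci and report 5.5 ERMES contacts per cell, with the spread between cells.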